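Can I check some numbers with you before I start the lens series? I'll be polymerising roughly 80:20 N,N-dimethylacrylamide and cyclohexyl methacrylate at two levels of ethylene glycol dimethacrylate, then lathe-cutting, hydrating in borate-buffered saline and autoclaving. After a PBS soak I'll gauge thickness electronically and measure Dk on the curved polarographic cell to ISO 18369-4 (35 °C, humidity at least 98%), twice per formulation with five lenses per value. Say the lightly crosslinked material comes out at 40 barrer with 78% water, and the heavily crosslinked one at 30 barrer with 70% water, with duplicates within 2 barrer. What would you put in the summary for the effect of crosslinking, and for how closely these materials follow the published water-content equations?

Let's start with what carries the oxygen. There is no silicone or fluorinated phase here, so transport is mainly through water, and the conventional hydrogel equations should apply. The Morgan and Efron relation, Dk = 1.67 exp(0.0397 × percent water), gives us roughly 37 barrer at 78% and 27 at 70%. Our values are each about 3 barrer higher. It predicts a ratio of about 1.37 between the materials, and we have 1.33.

Could the measurement be making that agreement for us? Boundary layers make polarographic Dk read low, and edge diffusion makes it read high. ISO 18369-4 deals with both, through an edge correction and the slope of resistance against thickness, so our five lenses need to span a range of thicknesses, as following the standard implies. A gauge can also compress soft lenses, but erasing our gap would take a differential error of about 25%, which is implausible with a low-force instrument.

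We might also ask whether the water content still holds on the cell. These gels are non-ionic, so moving from borate saline to PBS should barely change swelling, and the high humidity limits drying. If we measure water at room temperature, it may shift slightly at 35 °C. Each percentage point moves predicted Dk by about 4%, enough to affect our small offset but not the contrast between materials.

So we can write that heavier crosslinking lowered water content from 78% to 70% and Dk from 40 to 30 barrer, a 25% fall that is well beyond the duplicate spread. Both materials lie within roughly 8 to 12% of the Morgan and Efron prediction, and the fall is about what the water loss predicts, with no need to invoke a separate crosslinking effect. We should name the equation and the water-content temperature, since published equations differ by more than our offset.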